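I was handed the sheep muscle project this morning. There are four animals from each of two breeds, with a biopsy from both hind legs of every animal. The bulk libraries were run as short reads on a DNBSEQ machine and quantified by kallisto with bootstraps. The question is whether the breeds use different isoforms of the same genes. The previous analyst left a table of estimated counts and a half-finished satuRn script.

A different sequencer and quantifier still leave me with reads that fit several isoforms, so the estimates carry extra variance. I will import with catchKallisto and calculate `catch$counts / catch$annotation$Overdispersion`.

I must save that separately. It is right for limma, edgeR and gene-level DEXSeq, but it would degrade satuRn's ranking and do little for DRIMSeq. The inherited script keeps its raw counts, and with only four independent animals per breed I expect few hits from it.

Ordinarily I would choose edgeR's glmQLFit, but two legs per sheep call for a random block. After building a DGEList with gene identifiers and running filterByExpr and normLibSizes on the divided counts, I will use `voomLmFit(y, design, block = animal)` with limma 3.64 or later. Then come diffSplice and topSplice for the breed effect. Borderline transcripts deserve caution, as limma can be slightly liberal there.

The supporting simulations used simple two-group designs, and reports from other labs vary. I will check that division lifts the prior degrees of freedom and that my t-test P-values spread evenly beyond the peak near zero.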